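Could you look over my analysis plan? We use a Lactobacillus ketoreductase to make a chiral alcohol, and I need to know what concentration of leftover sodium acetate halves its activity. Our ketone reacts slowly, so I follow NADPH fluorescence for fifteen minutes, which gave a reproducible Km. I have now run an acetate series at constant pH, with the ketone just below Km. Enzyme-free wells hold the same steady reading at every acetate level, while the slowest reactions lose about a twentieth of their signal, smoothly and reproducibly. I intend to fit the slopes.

Go ahead and fit them. The deciding observation is that your enzyme-free wells stay level and equally bright throughout the series.

With a sluggish NADPH enzyme, I would worry about an inhibitor that suppresses the cofactor's fluorescence. Blanks can then decline faster than inhibited samples, producing negative rates that no recalibration rescues, and you would need stopped reactions with the alcohol quantified by chromatography and mass spectrometry. Acetate is leaving your signal alone, however, and your weakest reactions stand clear of the background. Slow turnover by itself is no reason to change readout.

Take the initial linear decline in each well and subtract that of its matching blank. Divide by the corrected rate without acetate and multiply by 100. Fit these percentages to 100/[1 + ([acetate]/IC50)^h], letting the slope factor h vary, and make sure you have points on both sides of 50%.

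Quote the result with its uncertainty, the pH and the ketone concentration, since acetate tolerance may differ at the substrate loading in your reactor.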